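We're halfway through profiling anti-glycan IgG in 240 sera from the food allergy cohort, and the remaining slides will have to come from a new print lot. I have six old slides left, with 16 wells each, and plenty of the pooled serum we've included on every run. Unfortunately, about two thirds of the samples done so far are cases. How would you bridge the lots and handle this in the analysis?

I'd use the six old slides to run the same sera on both lots and to add more controls to the old lot. Lot is partly confounded with case status, and the pool alone can't calibrate glycans it doesn't recognise.

1. Split the 96 wells into roughly 12 for the pool, 6 blanks, 32 bridging sera and 46 untested controls. Adjust that last number so both lots end up with similar case proportions, leaving plenty of controls for the new lot.
2. Choose bridging sera from both groups, spanning weak to strong signals. Run them on both lots side by side, with identical reagents and scanner settings, before committing the remaining samples.
3. Randomise the rest across slides and days, balancing cases and controls, with the pool on every slide.
4. Plot paired log intensity differences against their means for each glycan. A constant offset is easily corrected, while a trend needs a slope too. Analyse glycans that agree poorly separately by lot.
5. Model log intensity with case status, lot and your usual covariates, plus random effects for slide and subject, and control the false discovery rate. Avoid centring each lot or running ComBat without case status, which would remove real disease signal.

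Finally, check that your main hits have the same direction and similar size within each lot.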